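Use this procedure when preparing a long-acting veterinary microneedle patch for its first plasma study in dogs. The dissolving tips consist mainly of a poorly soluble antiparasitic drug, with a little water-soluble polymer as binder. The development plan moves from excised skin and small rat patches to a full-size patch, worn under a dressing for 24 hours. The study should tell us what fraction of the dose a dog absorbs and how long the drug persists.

Establish wear time on live dogs before committing to the main study. High-load islatravir tips in large, dense patches can take two days or more to dissolve on living minipigs, although the formulation delivers within a day in rats and excised piglet skin. In minipigs, 24 hours delivers almost nothing, while 48 hours gives much higher but variable absorption. Whether this drug behaves similarly in dogs is unknown, so neither time can simply be borrowed.

1. Apply the final patch and dressing to matched sites on live dogs, using the intended application method. Smaller arrays and excised skin can greatly overstate delivery.
2. Remove half the patches at 24 hours and the rest at 48. Doubling the planned time reveals whether removal is cutting release short.
3. Examine the tips under magnification, since any still attached represent undelivered drug.
4. Assay used patches, dressings and skin wipes against unworn patches. Otherwise, drug on the dressing or skin surface would be counted as delivered.
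5. Choose the wear from the residues. If 48 hours leaves less drug, extend wear. If both times leave little, retain 24 hours. If both leave most of the load, try longer wear, improved insertion or a new formulation, and repeat the comparison. The residues reveal incomplete release without identifying its cause.
6. Confirm lasting plasma exposure in dogs given only the chosen wear, because drug that leaves a patch is not necessarily absorbed.
7. Calculate the absorbed fraction as (patch AUC ÷ patch load) ÷ (intravenous AUC ÷ intravenous dose), where AUC is the area under the plasma curve. Load minus residue supplies only an upper limit.

Keep the rat schedule if the dogs show released tips and adequate, lasting exposure at 24 hours. Otherwise, run the main study with the longer wear or revised patch that meets both conditions.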